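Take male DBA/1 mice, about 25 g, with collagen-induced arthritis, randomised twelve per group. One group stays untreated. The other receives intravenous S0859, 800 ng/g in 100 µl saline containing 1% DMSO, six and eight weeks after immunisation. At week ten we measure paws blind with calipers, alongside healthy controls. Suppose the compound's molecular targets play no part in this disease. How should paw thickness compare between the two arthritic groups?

I start with what the calipers respond to: oedema, inflammatory infiltrate, thickened synovium and, by week ten, some remodelled bone. If the compound's targets are irrelevant, a difference between groups needs something else about the treatment to change that tissue bulk, and the change must still be there two weeks after the last dose.

My first candidate is DMSO, which is anti-inflammatory and which the untreated mice never receive. However, 1% of 100 µl is just 1 µl, about 1.1 mg, or 44 mg/kg. Its anti-inflammatory effects generally call for repeated doses on a scale of roughly grams per kilogram. Two doses this small, cleared long before measurement, are very unlikely to shift paw thickness. The restraint and saline involved in two brief injections should leave equally little trace. A vehicle group would be tidier, but I would expect it to match the untreated one.

Next I wonder whether S0859 could reduce swelling through some unrelated protein. Each mouse receives 20 µg, or 0.8 mg/kg. That could briefly give micromolar blood concentrations, but protein binding and distribution should quickly lower the free level of such a lipophilic compound. An incidental action would have to suppress an ongoing autoimmune disease for a fortnight, by enough to show against differences between mice of roughly tenths of a millimetre. I cannot strictly exclude that, but nothing here makes it likely.

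I therefore expect paw thickness to be about the same in the two arthritic groups, differing only by the usual scatter in incidence and severity. Both should have thicker paws on average than the healthy controls, and neither the solvent nor the injections should create an apparent benefit.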